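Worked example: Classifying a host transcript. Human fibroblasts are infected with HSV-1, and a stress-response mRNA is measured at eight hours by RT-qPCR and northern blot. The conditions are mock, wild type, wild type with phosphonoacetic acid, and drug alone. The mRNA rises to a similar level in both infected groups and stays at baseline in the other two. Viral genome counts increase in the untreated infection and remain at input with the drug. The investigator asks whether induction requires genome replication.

Polymerase inhibition becomes hard to interpret when it abolishes a response. The drug reduces total viral RNA along with genome number, so a lost response could reflect either change. In that circumstance, one adds a nonreplicating virus that still transcribes abundantly, such as an ICP4 mutant, and compares viral RNA against spike-ins.

Here the mRNA rises despite the drug. Whatever viral expression was lost, the infection still induced the host gene, and the ordinary reading applies. The genome counts verify that the block worked. The drug-only sample shows that the compound does not induce the transcript by itself, and the northern blot supports the PCR measurement.

The investigator should therefore express each infected sample relative to its matching uninfected control, present those values beside the genome counts, and conclude that induction does not require viral genome replication in these cells at this time. Neither a mutant panel nor spike-in sequencing is needed for that conclusion. Whether the trigger is entry or an early viral product is a separate question.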